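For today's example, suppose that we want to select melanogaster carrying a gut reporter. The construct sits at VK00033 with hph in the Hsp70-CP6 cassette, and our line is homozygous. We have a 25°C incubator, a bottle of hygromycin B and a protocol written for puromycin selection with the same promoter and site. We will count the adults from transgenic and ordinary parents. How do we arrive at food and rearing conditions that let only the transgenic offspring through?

Every adult you count began as a larva that had to eat the drug and keep growing. Your count therefore reflects the resistance it had during development. Carrying the gene helps only if it gives enough protection at that time.

At 25°C, the Hsp70 promoter leaks a little. At this docking site, the leak is enough for puromycin, G418 and blasticidin selection. It is not enough for our hph homozygotes, which need heat shock. Borrow the puromycin protocol, and you may kill the very flies you want. We suspect that heat simply makes more resistance enzyme, though the broader stress response might be protecting them.

So put the parents on drug food at 25°C and wait 24 hours. Move the vials to a 37°C water bath for 30 minutes. Heat can kill flies, so submerge only three-quarters of each vial. Return them to the incubator, and do this every two days for a week. Then take out the parents and give the progeny two more weeks.

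What about the dose? Background can shift it about twofold, so run both strains through a heated series covering at least 35 to 65 µg/mL. Include heated vials with solvent alone, and compare each strain's yield with those. You want the lowest dose that leaves no ordinary flies and costs you hardly any carriers.

If you later want heterozygotes, check them before relying on them. Likewise, for another site or construct, test carriers at the intended copy number and matched non-carriers, on solvent and several doses, with and without heat. Use an unheated dose if one separates them, use heat if only that works, and otherwise change the doses or the marker.

When you design your next construct, choose nptII and start at 350 µg/mL G418 without heat. For the hph line we have today, switch on the water bath.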